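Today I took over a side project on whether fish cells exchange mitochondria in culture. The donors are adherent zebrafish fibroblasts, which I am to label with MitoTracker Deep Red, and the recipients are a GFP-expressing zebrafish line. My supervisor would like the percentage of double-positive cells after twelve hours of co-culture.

A green cell could turn far-red without receiving any organelles, because dye continues to leave donors after rinsing and a short rest. So this job starts the previous day. I will stain the fibroblasts, wash them extensively, keep them attached in fresh medium for about 24 hours, and wash twice more when collecting them. I cannot assume that timing suits fish cells or flow cytometry. To test it, I will let rested donors condition medium for twelve hours, filter it onto recipients, and look for signal above an unstained-donor control.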